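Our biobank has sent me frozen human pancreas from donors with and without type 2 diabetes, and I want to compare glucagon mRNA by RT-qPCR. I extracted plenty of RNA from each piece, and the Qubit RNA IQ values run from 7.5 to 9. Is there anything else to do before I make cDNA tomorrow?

Yes, measure each RNA integrity number (RIN) by electrophoresis first. In RNase-rich tissue, IQ may pass badly degraded RNA that amplifies poorly. That warning rests on limited evidence from neonatal pig islets, which are presumed degraded on culture days 0 and 1 (RIN about 2 to 3). Require similar RIN in both donor groups, preferably 7 upward, and exclude samples below 5. Trust IQ alone only once it agrees with RIN and reference-gene Ct across your own intact and severely damaged specimens.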